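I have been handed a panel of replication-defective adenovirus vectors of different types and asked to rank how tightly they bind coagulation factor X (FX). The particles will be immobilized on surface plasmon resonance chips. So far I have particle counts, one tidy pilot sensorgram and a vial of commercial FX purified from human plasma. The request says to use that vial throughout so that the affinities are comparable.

Purifying FX from plasma can leave traces of the active protease factor Xa, which then reach the chip with every injection. Xa disturbs measurements on some adenovirus types and spares others, so sharing a vial won't make my ranking fair. That tidy pilot says nothing about the other vectors. A gel could miss the protease, and size exclusion would separate it poorly.

I'll therefore treat the FX for the whole panel with 125 µM GGACK for 30 minutes on ice. This inhibitor covalently blocks the Xa active site, leaving the Gla domain free to bind hexon. Next I'll dialyze FX and vectors separately at 4°C into 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4, to clear free inhibitor and match buffers. Before injecting, I'll remeasure the FX concentration and confirm inactivation with a chromogenic Xa substrate.

The evidence is only a practical observation, so I can't predict the error's size or direction. To find out, I'd compare inhibited and mock-treated FX on fresh surfaces of each vector.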